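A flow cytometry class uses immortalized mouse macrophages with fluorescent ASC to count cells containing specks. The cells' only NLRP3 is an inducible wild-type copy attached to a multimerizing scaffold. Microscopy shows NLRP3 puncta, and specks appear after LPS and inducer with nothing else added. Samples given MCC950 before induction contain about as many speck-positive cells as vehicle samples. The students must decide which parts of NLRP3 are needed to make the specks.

Speck counts arise when assembled pyrin domains draw a cell's ASC into one spot, changing its fluorescence pulse. The cytometer records the same event whether NACHT drove that assembly or the scaffold merely brought the pyrin domains together.

**1. Does the unchanged count show that NACHT is dispensable?**

No. MCC950 works by securing the closed conformation of NACHT. A scaffold that clusters NLRP3 enough to activate it probably destabilizes that conformation, so the drug can fail despite an unaltered site and early addition. Spontaneous activity alone is not the warning sign, since the constitutively active R258W mutant remains inhibitable.

**2. What should the class run next?**

They should first classify the fusion by pairing images with speck counts and IL-1β measurements, both with and without nigericin. The key experiment then compares MCC950 (0.1–10 µM) with differently acting compounds: oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM). Each goes in half an hour before LPS and inducer, with cells and supernatants collected some 11 hours afterward. The response is 100 × the treated speck fraction divided by the same construct's vehicle fraction.

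Three controls are needed. R258W and nigericin-activated wild type establish that MCC950 is working. A trimerized pyrin domain, which lacks NACHT, exposes doses that disturb priming, survival or later steps, and those doses are discarded. A Walker A mutation in the fusion tests the need for ATP binding.

**3. How should they interpret the outcome?**

Dose-dependent suppression by the other compounds and loss of specks in the mutant indicate signaling through NACHT. Persistence under all these conditions suggests pyrin domain proximity alone. Neither outcome directly measures conformation or drug binding. The expectation comes from IL-1β release by a few mouse fusions, so students should check specks against their supernatants and avoid extending it to endogenous or human NLRP3.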